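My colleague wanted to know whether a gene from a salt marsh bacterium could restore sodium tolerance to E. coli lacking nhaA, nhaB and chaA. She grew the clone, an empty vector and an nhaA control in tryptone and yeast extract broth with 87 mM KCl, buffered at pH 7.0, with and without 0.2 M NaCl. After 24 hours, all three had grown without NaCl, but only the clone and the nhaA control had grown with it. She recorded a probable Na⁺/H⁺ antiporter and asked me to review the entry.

Most people would begin just as she did, by adding NaCl to the usual KCl broth and comparing the clone with the empty vector. Here that is the right test.

The KCl in that broth causes trouble when K⁺/H⁺ antiport is being scored by rescue from alkali. Added potassium lets the negative control grow at pH 8.0, and raising the pH to 8.5 to compensate can stop real positives. For that question, one would omit KCl, buffer at pH 8.0 and read at 24 hours.

Her cultures, however, were held at pH 7.0, and the stress was sodium. There was no alkaline challenge for potassium to relieve. Her controls also show that the selection worked, since the empty vector was healthy without NaCl and failed with it, while nhaA restored growth.

I see no reason to change the medium or redo the experiment. The entry can stand as written, and she should proceed to the normal confirmation, which is to look for sodium-dependent dequenching of acridine orange in everted vesicles.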